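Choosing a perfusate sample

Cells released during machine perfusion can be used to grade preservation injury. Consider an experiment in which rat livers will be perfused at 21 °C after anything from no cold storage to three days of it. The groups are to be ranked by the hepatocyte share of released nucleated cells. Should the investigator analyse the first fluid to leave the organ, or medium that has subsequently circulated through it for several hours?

The circulated medium is the better choice. Although the first fluid seems likely to carry all the products of storage damage, its hepatocyte share falls about eightfold between 24 and 72 hours in University of Wisconsin solution. Severe injury thus passes for something milder.

To obtain the correct order, lead the first 100 ml away from the circuit. Recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C, bringing pressure to 5 mmHg over 30 minutes and limiting flow to 25 ml/min. Timing, volume and recirculation all distinguish this sample from the first, so adopt the procedure whole.

Presumed hepatocytes are intact, nucleated cells bearing ASGR1 but no leukocyte or endothelial markers. Expect a share near zero without storage, around one sixth after a day and around one half after three days. Part of this rise reflects reduced release of other cells, and moderately injured livers vary widely. Accordingly, rank groups rather than single grafts, and present absolute counts beside the recirculated shares.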